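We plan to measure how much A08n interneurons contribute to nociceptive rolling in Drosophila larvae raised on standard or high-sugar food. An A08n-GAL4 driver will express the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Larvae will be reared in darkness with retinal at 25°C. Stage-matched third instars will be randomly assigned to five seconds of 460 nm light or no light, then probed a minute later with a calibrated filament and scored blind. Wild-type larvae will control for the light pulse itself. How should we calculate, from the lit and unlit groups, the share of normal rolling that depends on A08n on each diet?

My starting calculation for each diet is 1 − L/U, where L and U are the fractions of lit and unlit larvae that roll. That gives the share of normal rolling only if A08n is silenced in the first group and works normally in the second.

Aion stays open for many minutes, so the one-minute delay doesn't worry me. Blue light can itself affect nociception, but the wild-type larvae cover that. Stage matching handles the developmental delay on high sugar, and randomisation and blinding handle allocation and scoring. Incomplete silencing would make the share an underestimate, which I can state as a limit.

I'm less sure that unlit means normal. A 20xUAS construct with export and trafficking signals should put a lot of channel in the membrane, where it sits with retinal for days. Even a small dark conductance could then inhibit A08n, though I don't know that Aion leaks at this expression level. A channel that closes so slowly also accumulates activation from dim light, and the larvae must be sorted and probed after their dark rearing. Either route would lower U, and wild-type larvae, having no channel, would show no such effect in their lit versus unlit comparison.

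Would it matter? If normal rolling were 80%, unlit rolling 50% and lit rolling 40%, I'd calculate a 20% share when the true one was 50%. Diet could change expression or retinal uptake, so I can't assume the error cancels.

The risk of an already suppressed baseline is enough that I wouldn't use the lit and unlit groups alone. I'd handle and probe under infrared viewing, and add background-matched driver-only and effector-only controls on each retinal-supplemented diet. If unlit Aion larvae closely match them, I'd use 1 − L/U, corrected for any wild-type light effect. If they roll less, I'd use 1 − L/C, with C the rolling fraction of the lit genetic controls, and report it as the combined effect of chronic and acute inhibition.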